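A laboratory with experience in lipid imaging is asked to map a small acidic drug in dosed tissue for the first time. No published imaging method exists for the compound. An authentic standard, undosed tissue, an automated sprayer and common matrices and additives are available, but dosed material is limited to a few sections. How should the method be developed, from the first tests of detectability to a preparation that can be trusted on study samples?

Develop the method on the standard and undosed tissue, saving dosed sections for confirmation. Begin in negative mode, comparing 9-aminoacridine, NEDC, norharmane and 1,5-diaminonaphthalene, with DHB or CHCA in positive mode as a cross-check. Then spot a dilution series, roughly 0.01 to 100 pmol, on undosed sections, since suppression can reverse the ranking seen on steel. Exclude interferences using blank tissue, accurate mass and MS/MS.

Compare the detection limit with the expected tissue concentration, ideally measured by LC-MS. If sensitivity falls short, try larger pixels, targeted acquisition or a brief wash shown not to remove the drug. Derivatisation is the next option for a carboxylic acid.

Optimise spraying on spiked tissue, starting around 5 to 10 mg/mL matrix in 70% methanol. Vary loading and wetness in roughly twofold steps, judging signal-to-noise and spreading together. Screen any additive against plain matrix in closer steps, about 1.5-fold, and check under a microscope that crystals on the tissue stay fine and even, because the useful window can be narrow. Peracetic acid in 10 mg/mL norharmane, for example, helps salicylate near 5 mM but can suppress it at twice that. Another drug needs its own screen, especially if it oxidises easily. Include a labelled internal standard, or a close analogue, for normalisation. Sections of spiked homogenate test extraction more realistically than surface spots and provide calibration.

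Fix the protocol once linearity and precision, around 20% or better, hold over three days. Then image one dosed section beside an undosed control, confirm identity by MS/MS, and check adjacent material by LC-MS, including any acyl glucuronide that could fragment to the parent. Carry a blank and a spiked control on every study slide.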